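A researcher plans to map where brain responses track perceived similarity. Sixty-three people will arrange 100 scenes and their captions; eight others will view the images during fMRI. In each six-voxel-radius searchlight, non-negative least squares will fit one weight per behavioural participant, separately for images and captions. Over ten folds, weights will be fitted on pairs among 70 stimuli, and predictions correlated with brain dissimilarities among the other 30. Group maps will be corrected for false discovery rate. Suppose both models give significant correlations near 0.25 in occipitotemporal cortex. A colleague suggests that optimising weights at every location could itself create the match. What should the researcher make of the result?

Fitting 63 weights could certainly capture noise, and would inflate the correlation if it were scored on the data used for fitting. For the colleague's explanation to work here, that fitted noise would have to carry over to the test data. The weights are learned from 2,415 pairs among 70 stimuli and evaluated on 435 pairs among 30 different stimuli, so within a fold no pair, or even single stimulus, is shared. Weights that merely fit noise would give held-out correlations scattered around zero, and overfitting would tend to lower accuracy. Repeating the procedure at many locations gives more opportunities for chance results, which the false discovery rate correction addresses. The behavioural judgements also come from different people from those scanned.

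The researcher should therefore accept the correlations of about 0.25 as a real predictive match that the optimisation did not create. Perceived similarity among the scenes, whether judged from images or from captions, predicts part of the similarity structure of occipitotemporal responses to those images.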